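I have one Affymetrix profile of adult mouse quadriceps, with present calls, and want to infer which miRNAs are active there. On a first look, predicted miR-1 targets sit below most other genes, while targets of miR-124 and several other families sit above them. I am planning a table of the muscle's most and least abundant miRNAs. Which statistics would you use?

Your array can suggest the most abundant families, but it cannot supply the least abundant. Families with raised targets are not measurably scarcer than those with unshifted targets. Seeing a brain miRNA such as miR-124 among them is persuasive, yet plenty of unshifted families are scarce too. Raised sets also lean towards long, GC-poor 3′UTRs, so the genes' own properties may be responsible.

Take your present genes, assign conserved TargetScan targets, and keep seed families with over 50. Against a background of all expressed predicted targets, run one-sided Wilcoxon and Welch tests for lower log expression. For a third measure, divide the number of targets beneath the background median by the number above it. List a family as a candidate if two measures support it, at p < 0.1 or among a similar number of best ratios.

Put everything else, unranked, under "no detected repression". Repeat with random sets and another quadriceps array, then confirm the candidates by RT-PCR, because this screen both misses real miRNAs and admits false ones.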